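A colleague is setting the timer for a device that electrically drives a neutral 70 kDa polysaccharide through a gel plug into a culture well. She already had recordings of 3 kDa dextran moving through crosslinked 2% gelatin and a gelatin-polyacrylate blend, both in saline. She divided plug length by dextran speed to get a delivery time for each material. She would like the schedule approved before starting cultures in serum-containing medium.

The schedule should wait, because its two times could be wrong in opposite directions. Even in gels this dilute, a 70 kDa molecule may move about half as fast as a 3 kDa one in gelatin, yet about half again as fast in the anionic blend. One well could get its dose very late and the other early. Serum can slow transport in gelatin further.

Rebuild the schedule from new measurements.

1. Equilibrate at least three channels of each gel in the culture medium, and run neutral 3, 10 and 70 kDa dextrans.
2. Measure resistance R and length L, so that current I gives the field E = IR/L.
3. Follow each front for equal powered and unpowered periods, and take μ = (v_on − v_off)/E.
4. Estimate the drift time across a plug of length d as t = d/(μE), using that gel's 70 kDa mobility and the field in the device.

These size trends have limited support, and laboratories disagree. Confirm the polysaccharide's arrival time in a spare plug of each material before committing any cells.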